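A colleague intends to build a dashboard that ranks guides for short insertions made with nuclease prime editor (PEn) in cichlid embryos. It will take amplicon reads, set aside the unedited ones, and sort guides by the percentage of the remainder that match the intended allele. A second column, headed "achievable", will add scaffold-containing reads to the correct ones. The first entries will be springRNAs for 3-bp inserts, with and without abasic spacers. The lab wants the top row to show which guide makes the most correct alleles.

Put the unedited reads back and sort by exact reads divided by all reads. That quantity, yield, answers the lab's question. The proposed score, precision, rises whenever faulty edits disappear, even if no correct allele is added. In zebrafish embryos, an abasic spacer reduces scaffold insertions without a detectable increase in exact ones, and precision can double at flat yield. The planned dashboard would present such a guide as a major improvement.

The remaining changes are as follows.

1. Delete the "achievable" column. It assumes that preventing scaffold copying turns those products into exact edits, a forecast that fails in zebrafish and should not be built in for cichlids.

2. Add a pegRNA for each target, with a homology arm of 13–14 nt and a primer-binding site of 10–13 nt. In zebrafish, this design gives several times more exact short insertions than a springRNA. A ranking cannot find it unless somebody enters it.

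3. Inject the pegRNA, plain springRNA and spacer springRNA side by side. Whether cichlids share either zebrafish response is for these injections to show, so the software should award no automatic bonus to any design.

4. Hold the locus, insert and editor delivery constant within each comparison. For three bases, mRNA is a sensible starting choice, as in zebrafish it roughly matches ribonucleoprotein for yield with fewer indels.

5. Sequence about ten embryos individually per group. Classify reads as unedited, exact, scaffold-containing or otherwise faulty, and display each embryo's yield beside the group average.

6. Keep precision and scaffold frequency as secondary columns for describing the products. Give germline transmission its own field, to be filled from crosses.

Approve the dashboard with yield as its sort order, and add the short-arm pegRNAs to the first guide order.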